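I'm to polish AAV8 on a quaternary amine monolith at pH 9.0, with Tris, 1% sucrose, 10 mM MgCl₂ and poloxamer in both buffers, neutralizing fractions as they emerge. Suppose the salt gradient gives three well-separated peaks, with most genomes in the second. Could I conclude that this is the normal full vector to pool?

Long exposure to alkali would shift capsids later, but my fractions are neutralized immediately. I am assigning identity by position, though, which fails when two species land together. A fungal metabolite can impersonate auxin on a chromatography plate in just that way.

My candidate impostor is the full capsid with an exposed VP1 N-terminus, which even CsCl leaves in and which seems less potent. To fool me it must overlap the main peak, as it largely does without magnesium. These buffers already contain the 10 mM that resolves it, and the separate third peak is where it belongs.

So the ordinary reading would hold: empties, normal full capsids, then late particles. I'll run the method as written and pool the second peak.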